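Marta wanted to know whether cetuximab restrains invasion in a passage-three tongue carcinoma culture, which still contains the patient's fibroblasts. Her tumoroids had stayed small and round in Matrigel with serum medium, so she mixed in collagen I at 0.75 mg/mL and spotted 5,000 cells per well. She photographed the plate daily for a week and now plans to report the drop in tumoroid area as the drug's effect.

That report could credit cetuximab with shrinkage caused by the gel. Fibroblasts pull on collagen I and can destroy the matrix in about five days, reducing apparent area without any drug response. No safe collagen dose is known. Marta should repeat the experiment in pure Matrigel at 4 mg/mL and obtain invasion through the feed, mixing complete Endothelial Cell Growth Medium 2 in equal parts with medium conditioned by cancer-associated fibroblasts. Support for this recipe is limited, so she should confirm that untreated wells invade and stay intact for all seven days.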